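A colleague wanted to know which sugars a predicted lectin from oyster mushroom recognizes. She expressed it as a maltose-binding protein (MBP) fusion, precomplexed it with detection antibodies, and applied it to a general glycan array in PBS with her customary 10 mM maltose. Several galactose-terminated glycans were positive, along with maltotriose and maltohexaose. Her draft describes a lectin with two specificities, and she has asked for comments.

The second specificity may belong to MBP. Although 10 mM maltose is about 10,000 times its Kd, it can leave the tag attached to printed maltodextrins. These bind more tightly than maltose, and dense spots and antibody clustering probably add avidity.

I would repeat the screen with maltotriose, which binds MBP about six times more tightly. Preincubate the fusion for 15 minutes in binding buffer containing 10 mm maltotriose and apply it in that buffer. Wash twice with 0.01% Tween-20 in PBS and once without detergent, including 1 mM maltotriose each time.

These concentrations have not been optimized, so run equimolar MBP alone, detected identically, with and without competitor. Its maltodextrin signals should disappear with maltotriose. If they linger, increase the wash concentration or use less protein. Report only glycans that are positive in every replicate spot and negative in the blocked control.

The galactose claim may well survive. Blank starch spots would not disprove the other claim, however, because maltotriose could inhibit the lectin too. Settling that requires changing or removing the tag.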